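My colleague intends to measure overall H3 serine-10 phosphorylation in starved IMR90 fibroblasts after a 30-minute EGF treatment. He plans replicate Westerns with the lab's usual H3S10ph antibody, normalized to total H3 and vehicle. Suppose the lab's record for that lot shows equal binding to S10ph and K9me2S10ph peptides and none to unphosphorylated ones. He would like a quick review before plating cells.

The plan is sound. With these cells and this treatment, the detectable rise is on lysine-9-dimethylated tails, so an antibody blocked by that modification can miss it. Since results vary between groups, one would normally check by blotting the same lysates with a validated dual-mark antibody too. His peptide record, however, shows that dimethylation does not mask this antibody's epitope and that binding requires the phosphate. It will report both forms together, which is the measurement he wants. He should go ahead and test his cells with the single antibody as planned.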